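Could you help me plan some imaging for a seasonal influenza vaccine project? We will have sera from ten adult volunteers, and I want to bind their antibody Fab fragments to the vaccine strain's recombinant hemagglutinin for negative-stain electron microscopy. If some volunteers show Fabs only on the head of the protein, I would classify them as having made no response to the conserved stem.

Test those negatives first. In rabbits immunized with the HIV-1 trimer AMC011, imaging on the vaccine protein misses responses that a related trimer reveals. That isn't established for human influenza sera, but if it carries over, you would misclassify stem responders.

Rerun every stem-negative serum on both the vaccine hemagglutinin and a stable relative that conserves the stem, with equal Fab input and particle counts. If only the relative adds sites, use both for everyone. If the repeat adds sites, try replicates or more particles first. If neither does, keep your original probe. Label the remaining negatives "not detected with these probes."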